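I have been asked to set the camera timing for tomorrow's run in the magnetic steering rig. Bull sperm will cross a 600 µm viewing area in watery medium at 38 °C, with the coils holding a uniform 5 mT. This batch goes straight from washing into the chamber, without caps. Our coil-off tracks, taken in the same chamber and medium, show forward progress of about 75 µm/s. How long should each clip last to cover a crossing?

My first question is whether the coil-off speed will carry over. It can fail when a sperm's head sits in a magnetic cap. The field then exerts torque on the cap and restrains the head, and the cell can swim around 1.6 times faster, probably because its tail adopts a different waveform.

Tomorrow's cells have no caps. There is no iron attached for the field to act on, and 5 mT puts no meaningful restraint on a bare head. I can use the speed we already have.

Crossing time is distance divided by forward speed, so 600 µm at 75 µm/s gives 8 seconds. That describes a typical cell heading straight across. These cells will not line up with the field, so I should expect the usual assortment of headings and some curved tracks.

I will set the clips to 12 seconds, starting as a cell enters, which covers direct crossings down to 50 µm/s. As always, I will let the stage reach temperature and check motility before loading the chamber.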